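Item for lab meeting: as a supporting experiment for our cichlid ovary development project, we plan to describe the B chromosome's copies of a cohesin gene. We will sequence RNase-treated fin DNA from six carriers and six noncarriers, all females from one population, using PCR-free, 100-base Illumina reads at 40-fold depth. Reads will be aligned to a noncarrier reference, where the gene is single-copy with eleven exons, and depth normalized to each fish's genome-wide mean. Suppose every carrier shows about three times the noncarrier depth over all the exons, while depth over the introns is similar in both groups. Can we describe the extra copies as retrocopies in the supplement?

Threefold depth in a diploid corresponds to about six copies of each exon, or four beyond the usual pair. Retrocopies would produce this pattern because they derive from spliced RNA. The question is whether anything else would.

RNA carryover is implausible, since the samples are RNase-treated and the library preparation has no reverse transcription step. GC bias can distinguish exons from introns, but it is small in PCR-free libraries and should affect both groups. Sampling noise cannot explain a threefold excess across eleven exons in six fish at 40-fold depth, and matching sex and population removes the obvious confounders. Any effect of the B chromosome on normalization would shift exons and introns together.

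However, depth counts only reads that align, and the reference contains no B chromosome. Ordinary genomic duplicates could retain introns that have diverged or accumulated repeats until their 100-base reads no longer map, while their more conserved exons still do. Intron depth would then reflect only the standard copies, just as it would with retrocopies. This requires substantial change in all ten introns, which is unlikely for young duplicates, but nothing stated establishes their age.

The two explanations predict different sequences at exon boundaries. Retrocopies give reads running directly from one exon into the next, whereas diverged duplicates give reads running into unfamiliar intronic sequence. The extra copies contribute about 80-fold depth, so each intronless junction should yield roughly 50 reads with at least 20 bases on either side. The planned data can therefore settle the matter through realignment to the spliced transcript sequence.

Depth alone favors retrocopies but leaves a real risk of mistaking unmappable introns for absent ones. The supplement should use that name only if exon-to-exon reads appear in carriers and not in noncarriers, and otherwise report additional B-associated exonic sequence.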